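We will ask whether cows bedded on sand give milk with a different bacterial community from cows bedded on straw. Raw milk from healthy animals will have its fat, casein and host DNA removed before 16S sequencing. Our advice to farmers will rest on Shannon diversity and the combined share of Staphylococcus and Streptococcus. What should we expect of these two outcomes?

The customary approach is to bead-beat hard and accept any extract that amplifies, but yield does not reveal a shifted profile. Both outcomes will be lower with beating alone than with a protocol of enzymes, heat and shorter beating, although PowerFood amplicon yields will be alike. The shift need not cancel between bedding groups whose communities differ.

We will therefore digest for 30 minutes at 37 °C with lysozyme and mutanolysin, and for 30 minutes at 55 °C with proteinase K. Ten minutes at 70 °C, beating and column purification will follow.

Because laboratories report differing results, a pilot will precede the bedding analysis. Milk from each group and a whole-cell mock community will be extracted in triplicate, with and without enzymes, holding everything else constant. The mock will contain both target genera, Gram-negatives and Corynebacterium. We will also compare gentle and hard beating on the digested mock, since neither greater force nor higher diversity establishes accuracy.

The bedding contrast will use the setting closest to the mock's known composition, with enzymes retained unless they add little or worsen that match.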